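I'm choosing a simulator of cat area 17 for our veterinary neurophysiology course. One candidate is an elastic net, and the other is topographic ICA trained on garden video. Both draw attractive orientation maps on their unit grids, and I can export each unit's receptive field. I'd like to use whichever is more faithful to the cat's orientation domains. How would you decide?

Redraw both maps with every unit at its receptive-field center, and prefer a model whose domains survive. Cat cortex represents the visual field smoothly, and a grid can play its part only by doing likewise. If you verify that for the elastic net, its grid picture is legitimate. Topographic ICA keeps retinotopy only over short distances, so its handsome patches will probably dissolve into speckle.

Get centers and orientations for the filters from Gabor fits, omitting those whose mean absolute error tops 12.5% of the filter's range. Use cyclic colors and no blurring.

Then group units into equal orientation intervals, trying four, five and six. For a group of M, lay down about M equal spatial bins, call their number B, and total p log(pB) across occupied bins, where p is the bin's share. Locate that total among 10,000 uniform random M-point patterns.

A middling or low total counts against the simulator, as long as the test finds domains you plant under matching conditions. Trust a high total only if it also beats shuffled orientation labels.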